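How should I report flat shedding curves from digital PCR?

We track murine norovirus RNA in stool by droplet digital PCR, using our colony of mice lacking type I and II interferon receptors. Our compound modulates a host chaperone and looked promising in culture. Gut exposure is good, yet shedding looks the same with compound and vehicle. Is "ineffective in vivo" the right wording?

Flat curves like these can come from an ineffective compound or from one that needs interferon signals your mice cannot receive. Targeting a chaperone does not rule out the latter. Before choosing your wording, prepare bone marrow macrophages from your colony and from wild-type mice. Infect them side by side, with vehicle or a nontoxic compound concentration, and measure infectious titer alongside RNA. Compare each strain's log reduction relative to its own vehicle. Write "inconclusive" if only wild-type cells are protected, although strain background could also explain that difference. Protection in both supports your negative reading.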